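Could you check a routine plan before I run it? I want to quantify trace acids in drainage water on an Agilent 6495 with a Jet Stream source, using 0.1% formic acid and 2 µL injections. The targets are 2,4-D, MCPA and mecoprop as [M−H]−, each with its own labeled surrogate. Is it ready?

Suppression by dissolved organic matter is the usual worry, but your matched surrogates will correct for it.

I did pause at trace acids being run with a default additive. An additive can suit one compound family while leaving most of another's attainable signal unrealized. That only costs you much if a strongly affected family is on your list. Sartans are one: on this source, most give about ten times more [M+H]+ signal with 1 mM ammonium fluoride than with formic acid, for unknown reasons.

Your list contains only phenoxy acid herbicides in negative mode, whose responses differ by just 20–40% between those additives. There is no comparable gain to recover, so keep the formic acid and run as planned.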